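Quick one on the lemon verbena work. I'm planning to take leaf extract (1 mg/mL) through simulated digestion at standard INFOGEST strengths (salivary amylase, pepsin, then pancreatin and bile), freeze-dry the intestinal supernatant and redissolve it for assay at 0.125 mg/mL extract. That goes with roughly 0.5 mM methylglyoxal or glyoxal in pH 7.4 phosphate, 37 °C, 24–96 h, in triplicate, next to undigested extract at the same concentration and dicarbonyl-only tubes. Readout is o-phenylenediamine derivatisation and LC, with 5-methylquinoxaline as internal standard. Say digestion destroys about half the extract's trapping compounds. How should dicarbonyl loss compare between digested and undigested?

If the extract were the only trapping material, destroying half its active compounds would roughly halve the initial rate of dicarbonyl loss. The digested tubes, however, also contain everything soluble that was added during digestion.

INFOGEST dilutes the sample twofold at each of three stages, taking 1 mg/mL to 0.125 mg/mL. Redissolving at that concentration therefore restores essentially full-strength intestinal fluid, with up to 10 mM bile salts and, depending on its activity, roughly several to over ten mg/mL of pancreatin. Centrifugation leaves soluble proteins, peptides and amino acids in the supernatant, and freeze-drying retains them. Their guanidino, amino and thiol groups react with both dicarbonyls at pH 7.4 and 37 °C.

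The size of this background decides the comparison. As a rough estimate, the extract supplies 0.02–0.05 mM phenolics, so digestion removes only tens of micromolar at most, against 500 μM dicarbonyl. Even 3–5 mg/mL of digest protein supplies roughly 1 mM arginine and several millimolar amino groups. These may react more slowly than the best phenolic traps, but their large excess and 24–96 hours of incubation should more than compensate. Derivatisation can recover some reversibly bound dicarbonyl, but not that converted to stable adducts, and the internal standard cannot correct for real consumption.

The digested samples should therefore show greater dicarbonyl loss than the undigested extract, probably substantially greater, despite having lost half their plant trapping compounds. Dicarbonyl-only tubes will not expose the cause, so digestion would falsely appear to improve activity. A water-only digest should be processed identically and assayed both alone and spiked with undigested extract at 0.125 mg/mL, giving a matched comparison. If that blank consumes most of the dicarbonyl, subtraction will be unreliable, and the phenolics should first be separated from the digest, for example by solid-phase extraction with recovery checked.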